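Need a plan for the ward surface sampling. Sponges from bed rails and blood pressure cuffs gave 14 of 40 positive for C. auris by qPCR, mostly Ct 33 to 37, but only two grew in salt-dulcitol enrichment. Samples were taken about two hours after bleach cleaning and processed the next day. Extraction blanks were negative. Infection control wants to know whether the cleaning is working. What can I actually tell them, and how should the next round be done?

Tell them that live C. auris was present in at least two of 40 samples two hours after cleaning, but this round cannot distinguish inadequate cleaning from recontamination, which can happen within hours. The other 12 PCR positives may be DNA from killed cells, or low numbers of live cells that culture missed, particularly if residual bleach wasn't neutralised. Reclean the culture-positive sites now, and dedicate cuffs to individual patients.

For the next round:

1. Sample matched, adjacent areas before cleaning, as soon as the contact time has elapsed and surfaces are dry, and two to four hours later. Keep areas consistent and record patient colonisation status.
2. Use sponges with a bleach neutraliser, such as Dey-Engley broth. Include field blanks and a low-count laboratory spike to check recovery.
3. Transport cool and process the same day.
4. Plate directly on chromogenic agar for counts, and enrich in salt-dulcitol broth at 40°C for at least five days. Subculture even clear broths and confirm by MALDI-TOF.
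5. Audit wiping with fluorescent markers, and check bleach strength (at least 1,000 ppm chlorine) and contact time.

Judge cleaning by culture, using qPCR to map contamination. Growth immediately after cleaning calls for better technique or disinfectant strength, whereas growth only later points to recontamination and a need for more frequent cleaning.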